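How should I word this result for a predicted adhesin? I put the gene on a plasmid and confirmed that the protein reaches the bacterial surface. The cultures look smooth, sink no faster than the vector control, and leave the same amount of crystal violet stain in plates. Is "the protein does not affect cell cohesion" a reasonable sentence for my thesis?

Best answer: That goes beyond your data. Settling requires free cells to collide and build sinking clumps, and crystal violet requires attachment to the plate. A protein could do nothing for either and still make packed cells harder to separate.

To find out, dilute late exponential cultures to OD600 0.5 in growth medium. Spin 5 mL in matching 15 mL tubes for 5 minutes at 3,200 × g and 4 °C. Above all, don't decant or resuspend, since the intact pellet is what you are testing. Roll the tubes at 33 rpm at room temperature, reading OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes.

Compare areas under the curves from at least three independent experiments. Less area means slower release. Finally, resuspend everything and check that total ODs match, since growth differences or lysis could fool you.

The evidence for these settings is narrow, so tune them until your control disperses gradually. Claim no effect only if the confidence interval for the area difference fits inside a margin you chose beforehand.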